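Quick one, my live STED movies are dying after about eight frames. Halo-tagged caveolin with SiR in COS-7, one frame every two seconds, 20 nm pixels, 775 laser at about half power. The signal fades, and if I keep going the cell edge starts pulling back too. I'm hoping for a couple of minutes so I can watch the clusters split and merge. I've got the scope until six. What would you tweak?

Cut the light dose first, because fading plus edge retraction means bleaching and phototoxicity. On a fresh cell, drop the 775 to about 15 to 20%, use 35 to 40 nm pixels, and take a frame every four seconds. Two minutes then needs only 30 frames, each with about a tenth of the depletion dose, and you should still separate most clusters.

Crop to about 5 by 5 µm away from the edge, keeping the interval fixed. Use minimal excitation and around 5 to 10 µs total dwell per pixel, or the resonant scanner if you have one. Open the pinhole to about 1.2 Airy units, and turn on adaptive illumination if available. Focus in low-power confocal, and keep the cells at 37°C in HEPES-buffered medium.

If it still fades, run the same movie with the 775 off. Continued fading means too much excitation, or focus drift if refocusing restores it. A stable signal means you should lower the depletion further. If the edge retracts in unimaged cells too, check temperature and evaporation.

Return to two seconds if events are too quick to follow. If nothing lasts by five, record confocal movies with a STED frame every 15 seconds. For next time, try an exchangeable Halo ligand, which replaces bleached dye, though it won't prevent photodamage.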